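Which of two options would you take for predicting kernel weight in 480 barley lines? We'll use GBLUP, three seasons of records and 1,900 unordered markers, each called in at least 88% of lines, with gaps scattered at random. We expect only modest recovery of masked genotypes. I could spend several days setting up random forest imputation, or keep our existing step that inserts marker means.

Modest recovery would not, by itself, be a reason to dismiss forests. Guesses that are poor in isolation can improve a model that uses them all, probably by each adding a little information about relatedness. When half or more of the calls are absent, means drag lines strongly toward the population average, and forests can predict better even with R² near zero. In that case, trait cross-validation should decide.

That advantage needs plenty of gaps, though, and your worst marker lacks only 12% of its calls. Observed genotypes already supply nearly all the relationship information. In crop panels of this size and marker density, means are adequate up to about 20% missing per marker.

Keep your existing step. Fill each gap with that marker's mean, leave it unrounded, and fit GBLUP as usual.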